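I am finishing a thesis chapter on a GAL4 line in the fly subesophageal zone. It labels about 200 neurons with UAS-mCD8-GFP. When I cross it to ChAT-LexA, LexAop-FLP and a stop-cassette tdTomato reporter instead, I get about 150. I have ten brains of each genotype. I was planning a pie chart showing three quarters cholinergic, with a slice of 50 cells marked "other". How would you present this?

Plot the two counts side by side with their genotypes, spreads and sample sizes. A pie chart asserts that the 150 lie within the 200, yet a flip-out genotype can label many cells outside the counted parent pattern. Your "other" slice could be much larger than 50. How common this is remains uncertain, so check your line.

1. Count the parent alongside the ChAT, Gad1 and VGlut intersections under identical conditions.
2. Total the intersections. Exceeding the parent beyond counting error points to overlap, outside cells or both. Equality does not prove nesting, since losses can mask gains.
3. Stain all three for GABA to assess Gad1 purity and overlap with the others. Suspect outside cells if distinct classes still outnumber the parent.
4. Compare positions, projections and brightness, and inspect flies lacking FLP for leak.
5. Above all, perform ChAT in situ hybridisation in the mCD8-GFP flies, since the antibody marks cell bodies poorly. Divide double-positive cells by all GFP-positive cells in each brain.

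Draw the pie chart from that last measurement only.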